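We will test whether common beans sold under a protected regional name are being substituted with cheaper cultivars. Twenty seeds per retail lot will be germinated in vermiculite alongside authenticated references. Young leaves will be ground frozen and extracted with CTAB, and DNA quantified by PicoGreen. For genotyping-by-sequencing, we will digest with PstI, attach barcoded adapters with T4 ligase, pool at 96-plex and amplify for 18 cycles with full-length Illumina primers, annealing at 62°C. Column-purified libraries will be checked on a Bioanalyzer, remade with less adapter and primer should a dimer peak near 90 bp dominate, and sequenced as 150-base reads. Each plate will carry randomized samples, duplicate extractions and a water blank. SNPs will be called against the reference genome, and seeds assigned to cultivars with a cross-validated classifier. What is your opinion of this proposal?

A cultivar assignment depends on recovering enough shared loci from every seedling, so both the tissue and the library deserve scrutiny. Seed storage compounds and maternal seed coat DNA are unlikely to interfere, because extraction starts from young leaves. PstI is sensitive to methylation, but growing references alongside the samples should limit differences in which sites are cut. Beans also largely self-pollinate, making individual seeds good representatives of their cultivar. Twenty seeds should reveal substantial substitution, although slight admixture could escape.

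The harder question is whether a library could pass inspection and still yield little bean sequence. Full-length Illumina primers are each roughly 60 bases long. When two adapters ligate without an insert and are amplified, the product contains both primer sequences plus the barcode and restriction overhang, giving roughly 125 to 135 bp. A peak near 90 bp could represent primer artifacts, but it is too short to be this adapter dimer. The Bioanalyzer resolves those sizes, so real adapter dimer can be recognized. What else could produce 90 bp? Total leaf DNA contains many copies of the organelle genomes, and 62°C may let such long primers anneal partially, amplifying fragments that never received adapters.

That is only a possibility on general principles. What has been found experimentally in bean PstI libraries, on limited evidence, is that a dominant 90 bp product most likely comes from mitochondrial DNA. It competes with the library, and remaking with less adapter and primer leaves its source in place.

The proposal should proceed with changes to extraction and PCR. First, suspend the frozen leaf powder in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to dissolve organelle membranes. Spin at 200 g for 10 minutes, discard the supernatant, and take the nuclear pellet into CTAB extraction. Digest, ligate and pool as planned.

Second, anneal at 72°C, which full-length primers tolerate but partial matches generally do not. After 2 minutes at 95°C, run about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, finishing with 5 minutes at 72°C. Read the trace before any size selection, looking for a broad distribution with little or no 90 bp peak.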